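In cultured human islets from non-diabetic donors, IGF-1 alone can fail as a phospho-Akt positive control. After 90 minutes in serum-containing medium, it leaves Thr308 and Ser473 near baseline, whereas IGF-1 together with the insulin sensitizer MSDC-0160 raises both. Results differ between labs, so check this in your own islets before taking a flat response to mean that your blot or test compound has failed.

The cause is unknown. One possibility is that chronic mTOR/S6K1 feedback blocks signaling to Akt. In keeping with this, MSDC-0160 lowers phospho-S6, a marker of mTOR activity, and the mTOR inhibitor rapamycin is reported to restore Akt signaling too. Another possibility is that the assay hides a response, because serum and the islets' own insulin already stimulate the pathway, or because an early peak has faded. MSDC-0160 also activates AMPK and binds a mitochondrial target, so a rescue doesn't prove mTOR feedback.

The following is a workable way to set up the comparison.

1. Recover islets overnight at 37°C in CMRL-1066 with 10% serum and 5.6 mM glucose.
2. Use 150 islets per condition in 1 mL of serum-containing medium with 5 mM glucose.
3. Compare vehicle, IGF-1, MSDC-0160 and both together for 90 minutes. Pilot the doses, and choose them by the rise at both Akt sites, rather than by the fall in phospho-S6.
4. Sonicate in lysis buffer with phosphatase and protease inhibitors. Divide phospho-Akt by total Akt, and compare conditions within each donor, across several donors.
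5. Confirm that pretreatment with the PI3K inhibitor LY294002 abolishes the rise. This shows dependence on PI3K, but doesn't test mTOR's role.

Also try a brief IGF-1 pulse after serum starvation, with its own vehicle control, to see whether ligand alone works under those conditions. Keep lithium out of the positive control, because it blocks the Ser473 rise in 24-hour cultures.

The combination is not a positive control for growth. It doesn't raise DNA synthesis, and MSDC-0160 blocks the rise in DNA synthesis that lithium produces.

The rescue is known for whole islets given IGF-1. It isn't established with insulin as the ligand, in freshly isolated islets or in islets from diabetic donors, so run the same comparison there.

If IGF-1 alone reproducibly raises phospho-Akt, use it alone under those conditions. If only the combination does, use the combination as your positive control. If neither does, check the ligand and the blot in cells known to respond.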